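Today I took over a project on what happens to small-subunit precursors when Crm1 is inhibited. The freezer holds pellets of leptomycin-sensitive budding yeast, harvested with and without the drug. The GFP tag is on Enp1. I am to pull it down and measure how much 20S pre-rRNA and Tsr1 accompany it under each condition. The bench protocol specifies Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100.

Does Crm1's involvement mean I need different conditions? It would if I were trying to catch Crm1 on the particles. Its associations with pre-ribosomes can vanish altogether in this buffer, and I would then use phosphate and NaCl with EDTA, fluoride, vanadate and NP-40.

But my tag is on Enp1, and my readouts are 20S and Tsr1. Both proteins are ordinary assembly factors. Crm1 is only the drug's target, and the drug acted while the cells were alive. I don't need the exportin to remain attached after lysis. I do want intact particles, which is a good reason to keep the magnesium.

So I'll follow the bench protocol as written. I'll process treated, untreated and untagged cells together, load equal A260 units onto the beads, and wash them identically in the cold. Part of each sample will go to westerns for Enp1 and Tsr1, and the rest to a northern. I'll normalize both partners to recovered Enp1 and run inputs too, since blocking export can change how much 20S the cells contain.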